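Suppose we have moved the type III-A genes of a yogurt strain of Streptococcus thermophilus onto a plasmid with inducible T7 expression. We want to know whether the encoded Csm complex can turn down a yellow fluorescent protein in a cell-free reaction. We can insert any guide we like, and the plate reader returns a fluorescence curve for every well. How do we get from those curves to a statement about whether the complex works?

1. Start with what a well measures. Its endpoint is background, B, plus the signal from accumulated reporter protein. Mix alone supplies B. With a nontargeting guide, the reading is N = B + S, where S is the unrepressed signal.

2. If targeting leaves a fraction r of that signal, the reading is T = B + rS. Subtracting and dividing gives r = (T − B)/(N − B).

3. Notice that r reflects only what the complex accomplishes while reporter is being made. One might expect prior assembly to lower r, as it does for Cascade. For Csm, hours of pre-expression can instead bring r to about one, the same value a dead complex gives. Cascade can stay bound to DNA, whereas Csm may have to keep pace with new RNA in aging extract, though that explanation is untested. The most important choice is therefore to add all plasmids together.

4. A poor target can also leave r near one. Choose several sites early in the transcript, and avoid flanks that pair with the crRNA tag, since these prevent Cas10 activation. The preference for early sites is provisional.

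5. At time zero, assemble 12 µL containing mix, 1 nM Csm-Cas6-array plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Dispense two 5 µL wells and record from that moment for 16 hours at 29°C.

6. Run a template-strand guide alongside. It cannot pair with the message, so RNA-specific repression predicts r near one.

7. Paired wells share a reaction, so obtain three independent experiments before comparing conditions with Welch's t-test.

8. An r reliably below one shows repression in extract. It neither separates RNA cleavage from DNA cleavage nor proves activity in the yogurt strain. An r near one calls for other early targets.

9. The timing effect may vary between species. To check it, measure r for a working guide under both schedules, with a separate N for each.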